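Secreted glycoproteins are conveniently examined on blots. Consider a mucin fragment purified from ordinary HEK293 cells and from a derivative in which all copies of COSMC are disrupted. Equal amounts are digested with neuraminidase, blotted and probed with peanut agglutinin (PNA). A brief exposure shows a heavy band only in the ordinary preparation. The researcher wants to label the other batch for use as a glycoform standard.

An empty lane at brief exposure does not justify the label "Core 1-free." Human cells carry COSMC2, a presumed pseudogene that appears to give the synthase C1GALT1 a little chaperone support when COSMC is missing.

Rerun the blot beside the same fragment from C1GALT1-knockout cells, and expose all lanes longer. A band exceeding that control probably carries genuine Core 1. Meanwhile, label the batch "Core 1 strongly reduced." Which proteins receive the residual glycan is unknown, so examine yours by mass spectrometry. When absence is essential, produce the standard in verified C1GALT1-knockout cells.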